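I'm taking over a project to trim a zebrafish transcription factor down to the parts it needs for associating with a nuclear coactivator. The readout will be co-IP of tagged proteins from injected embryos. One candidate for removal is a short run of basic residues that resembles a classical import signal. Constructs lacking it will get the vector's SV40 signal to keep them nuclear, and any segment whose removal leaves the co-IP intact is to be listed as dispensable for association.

The piece I'd be adding is a short basic motif, just like the piece I'd be removing. That swap can hide a requirement. It does so for tagged Arabidopsis VIN3 with VAL1, overexpressed in human HEK293T cells: a distant added signal rescues the deletion's co-IP, while a single change in the native motif largely or wholly abolishes it in a protein that remains nuclear. Whether fish proteins in embryos do this is unknown, so I'll check mine.

I'll use a vector without the SV40 signal and change residue three of the four-residue core to alanine, as that position is the least important for importin binding. If a nuclear paralog associates weakly, I'll borrow its third residue for a second mutant. After imaging, and replacing any cytoplasmic mutant, I'll compare co-IP with wild type, deletion, rescued deletion and tag alone at matched inputs.

A nuclear, well-expressed mutant that loses the coactivator sends me to purified binding tests, with and without importins. One that keeps it leaves the question open. Meanwhile, the motif stays in my trimmed construct.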